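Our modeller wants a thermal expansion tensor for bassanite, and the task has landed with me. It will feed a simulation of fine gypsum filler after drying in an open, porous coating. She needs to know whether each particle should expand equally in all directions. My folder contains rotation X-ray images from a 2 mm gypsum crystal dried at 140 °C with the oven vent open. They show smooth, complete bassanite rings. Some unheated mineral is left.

Most people would take those rings as proof of random orientation and average the tensor over all directions. That could give her the wrong particle. A 2 mm crystal apparently holds water inside despite the vent, so its interior dissolves and recrystallizes at random. A micrometre grain can shed water and inherit the parent's orientation, leaving its expansion directional. I need data from gypsum that was already fine when dried.

First I'll grind the leftover mineral to pass 35 µm, saving some chunks, and give both an hour at 130 °C. Percentage mass loss over 15.7 gives me the converted fraction. If the loss approaches 20.9%, I have soluble anhydrite, which air rapidly turns back into bassanite. Everything goes under dry nitrogen.

Next I'll drop a suspension in absolute ethanol onto carbon-coated TEM grids and take diffraction patterns straight away, sampling several places on several grains. My dose budget is roughly 3,000 electrons/Å². If porous grains that were once single crystals still give single-crystal spots, she should use a directional tensor for each particle.

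I must watch the beam's effects. Vanishing weak h0l reflections with odd l mean insoluble anhydrite, and fresh rings need indexing in case they are CaO.

For comparison, I'll turn the chunks through a full circle in 5° increments before an area detector and compute pole figures. I'll also shine light through a still-clear piece given only 30 minutes at 100 °C, looking for the cavities and jumbled fibres that trapped water would leave.

Her c-axis should follow gypsum's chains, which means [100] in C2/c or [101] in I2/a or I2/c. That remains an assumption until I index a parent. The size cutoff is unknown, so coarser filler would need a thickness series using one technique. If the coating stays humid while drying, I must test that condition separately.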